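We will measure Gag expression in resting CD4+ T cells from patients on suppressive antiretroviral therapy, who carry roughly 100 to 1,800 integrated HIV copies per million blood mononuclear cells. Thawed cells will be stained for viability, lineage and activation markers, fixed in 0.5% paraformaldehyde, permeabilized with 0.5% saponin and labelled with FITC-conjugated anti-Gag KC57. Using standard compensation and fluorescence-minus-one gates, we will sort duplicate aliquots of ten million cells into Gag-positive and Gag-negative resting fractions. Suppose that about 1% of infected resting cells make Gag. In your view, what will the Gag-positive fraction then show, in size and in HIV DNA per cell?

I'll start with how many real events there could be. Ten million mononuclear cells contain about 1,000 to 18,000 proviruses, so 1% expression gives at most roughly 10 to 180 Gag-positive cells, or several times more if the aliquots are purified resting CD4+ cells.

If the sort misleads despite good controls, I would suspect nonspecific KC57 staining. Fluorescence-minus-one gates capture autofluorescence and spillover, but omit the antibody, so they cannot reveal its sticking inside fixed, permeabilized cells. Background would need to be around one to twenty per million merely to equal the signal. A rough, realistic figure is 0.01 to 0.1%, giving hundreds to thousands of false events among a few million resting cells. Dim Gag expression means that tightening the gate would lose real cells too.

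I therefore expect a Gag-positive fraction much larger than the true number, consisting mostly of uninfected cells. HIV DNA will be far below one copy per cell, roughly 0.001 to 0.1, although it may be enriched over the negative fraction. Its size won't measure Gag expression. I would stain uninfected donor cells identically to establish background, require a second Gag antibody or HIV RNA signal, and compare HIV DNA per cell between the fractions.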